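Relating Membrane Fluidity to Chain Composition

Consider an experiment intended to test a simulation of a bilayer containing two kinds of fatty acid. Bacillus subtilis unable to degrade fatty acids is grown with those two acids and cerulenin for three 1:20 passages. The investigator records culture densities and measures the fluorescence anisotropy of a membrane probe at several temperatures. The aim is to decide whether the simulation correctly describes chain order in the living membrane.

Native chains can persist well beyond the point at which dilution predicts their disappearance. A disagreement with the simulation could therefore reflect an unexpected composition. Before comparing them, repeat the culture, analyze fatty acid methyl esters by GC/MS at each passage, and measure anisotropy only once native species are acceptably low. Five to eight passages is a provisional allowance that may vary with strain and medium. Keep a parallel culture with cerulenin and no fatty acids, in which growth signals failed inhibition. Base the simulation on the composition measured at harvest.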